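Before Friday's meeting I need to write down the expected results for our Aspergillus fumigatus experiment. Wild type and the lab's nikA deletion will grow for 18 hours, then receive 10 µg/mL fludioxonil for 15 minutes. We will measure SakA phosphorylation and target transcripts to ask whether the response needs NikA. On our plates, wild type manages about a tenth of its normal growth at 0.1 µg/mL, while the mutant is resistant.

Resistance does not justify predicting a silent mutant. Our 90% inhibitory concentration is about 0.1 µg/mL, so the planned dose is a hundredfold higher, enough to bypass NikA partly. I will ask for vehicle, 0.1, 1 and 10 µg/mL in both strains. Relative to its own vehicle control, I expect the mutant to stay flat at 0.1 and 1, then respond at 10 with weaker transcript induction than wild type. The lowest doses that clearly activate wild type will decide dependence. Our medium could shift the boundary, which this series will check.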